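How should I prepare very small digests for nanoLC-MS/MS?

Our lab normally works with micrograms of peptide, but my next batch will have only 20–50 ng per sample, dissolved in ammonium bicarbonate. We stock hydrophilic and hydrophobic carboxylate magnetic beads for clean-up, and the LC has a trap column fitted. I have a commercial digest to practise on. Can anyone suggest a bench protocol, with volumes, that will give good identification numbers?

Spike the digest with 0.01–0.1% mixed-length polyethylene glycol (PEG) before it meets the beads. For 0.1%, use 14.25 µL sample plus 0.75 µL of a 2% solution in water, made from equal amounts of PEG 200, 400, 600, 3000, 4000 and 8000.

That sounds like deliberate contamination, but most of it washes away, and the gain can exceed what plain bead clean-up loses. Don't reach for SDS instead. A 250 ng sample withstands 5%, whereas a 10 ng sample loses most identifications at 1%.

Next, mix in 6 µL of your washed beads (1:1, 50 µg/µL) and 399 µL acetonitrile. Wait five minutes, collect magnetically for two and draw off the liquid. Give the beads two 500 µL acetonitrile washes, then two 54 µL elutions with 2% acetonitrile. Spin the combined eluate for ten minutes at 20,000 × g. Concentrate and acidify the supernatant, and inject from a vial containing 0.001% PEG 20,000.

This is not widely validated, so practise with and without PEG. Keep the trap, because the benefit is unproven without one.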